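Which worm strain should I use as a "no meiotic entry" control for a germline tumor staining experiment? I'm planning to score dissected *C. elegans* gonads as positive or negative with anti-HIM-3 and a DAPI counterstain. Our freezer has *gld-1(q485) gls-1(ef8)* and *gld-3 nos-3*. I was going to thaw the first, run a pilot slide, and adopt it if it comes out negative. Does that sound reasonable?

**Best answer:** A blank HIM-3 slide can come from cells that never entered meiosis or from cells that entered without detectable HIM-3. Your *gld-1 gls-1* strain gives the second kind, so it would pass your pilot even though essentially all its germ lines enter.

Never call a block from missing HIM-3 alone. In that strain, recognize entry by a zone of phosphorylated SUN-1 where nucleoplasmic REC-8 drops and crescent nuclei appear. For your control, thaw *gld-3 nos-3*, which shows no entry by DAPI, and confirm that it lacks meiotic marker staining.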